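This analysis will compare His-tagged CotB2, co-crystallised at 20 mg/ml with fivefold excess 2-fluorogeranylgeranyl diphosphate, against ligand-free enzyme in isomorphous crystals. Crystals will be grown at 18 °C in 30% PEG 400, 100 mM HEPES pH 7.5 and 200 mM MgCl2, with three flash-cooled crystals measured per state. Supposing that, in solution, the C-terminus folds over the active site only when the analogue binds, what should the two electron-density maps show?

Electron density is an average over the molecules in a crystal. A segment held in one position appears as continuous density, whereas a mobile segment fades into the solvent. Isomorphous crystals allow the two datasets to be subtracted directly.

Packing could in principle hold the tail open or shut, but co-crystallisation lets the complex close before the lattice forms, and shared packing is unlikely by itself to create a difference between states. Roughly 3 mM analogue, with ample magnesium for diphosphate binding, should favour high occupancy.

The complex map should therefore show ligand and magnesium density in the active site, with continuous density for the C-terminal residues folded over its entrance. The ligand-free map should show an open site, with the chain fading out earlier if the released tail is mobile. The bound-minus-free difference map should have positive density over both ligand and lid, with negative density wherever ordered residues have moved away. That pattern in omit maps across the three crystals per state will be read as ligand-dependent closure.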